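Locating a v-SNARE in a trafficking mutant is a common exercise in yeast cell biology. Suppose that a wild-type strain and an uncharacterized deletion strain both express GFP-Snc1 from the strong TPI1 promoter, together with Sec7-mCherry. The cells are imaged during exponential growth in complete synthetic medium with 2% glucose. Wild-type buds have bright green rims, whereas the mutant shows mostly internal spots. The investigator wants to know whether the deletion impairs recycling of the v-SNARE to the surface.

Reporter choice depends on expression and culture conditions. When expression is low and cells are starved in acetate, Snc1 becomes diffuse while Snc2 stays on the trans-Golgi network, and some peripheral Golgi proteins detach. Such experiments call for GFP-Snc2 and an integral marker such as Drs2. Here the cells are growing in glucose and express Snc1 strongly, so the standard recycling assay is appropriate and Sec7 is a suitable marker.

The assay works because Snc1 travels to the bud in secretory vesicles, is taken up by endocytosis, and returns through the Golgi for reuse. A block in the return route shifts fluorescence from the surface to the interior.

1. Grow both strains to the same density and mount them in their growth medium. Image promptly so that they remain well fed.

2. Include a known recycling mutant, such as an RCY1 deletion, as a positive control.

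3. Collect whole-cell stacks in both channels, using identical settings and avoiding saturation.

4. With strain identities hidden, compare cells of similar bud size. Classify each as having polarized surface, uniform surface, or mainly internal fluorescence.

5. Subtract background and, in a central section, divide the fluorescence at the cell rim by that of the whole cell. Repeat with independent cultures.

6. Compare the internal green spots with Sec7 to see whether the retained protein lies at the trans-Golgi network or elsewhere.

7. Restore the deleted gene and check that bud staining returns.

A reproducible fall in the surface fraction, reversed by restoring the gene, supports a defect in returning Snc1 to the plasma membrane. To distinguish recycling from a general export defect, examine an endocytosis-defective Snc1 variant, which should still accumulate at the surface if export is intact. The existing reporters are adequate for this question.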